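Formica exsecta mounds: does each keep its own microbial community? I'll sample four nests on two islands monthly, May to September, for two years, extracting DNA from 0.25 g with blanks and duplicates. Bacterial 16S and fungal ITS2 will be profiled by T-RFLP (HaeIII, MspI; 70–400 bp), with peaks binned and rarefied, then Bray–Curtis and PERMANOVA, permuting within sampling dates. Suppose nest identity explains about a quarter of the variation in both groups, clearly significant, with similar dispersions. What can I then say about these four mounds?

Your extraction will release more than microbial DNA, because mound material is largely plant litter. Humic substances can come through and inhibit PCR, and plastid DNA can amplify with 16S primers, so differences in building material could masquerade as community differences. Blanks would not show this, and duplicates would reproduce it. To explain your result, though, these effects would have to dominate both markers consistently for two years. Inhibition mostly reduces overall signal, plastid DNA is usually a minor component of decaying litter, and it cannot explain the fungal pattern. I would not expect either to overturn the finding.

The digests and size window also reshape what you see. Unrelated taxa can share a fragment length, and others fall outside 70–400 bp. Since every nest receives the same treatment, this should mostly blur real differences rather than invent them, although it prevents you from treating peaks as species.

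Then there is location, because nest identity includes any difference between the islands. With about 40 nest-by-date samples, counting duplicates once, nest would explain roughly 8% by chance, so a quarter is substantial. Island could account for some of that, and comparing nests within each island would show how much. Either way, the differences among these mounds would be real.

You can say that these four mounds carry distinguishable bacterial and fungal community fingerprints, with differences that persist across the two sampling seasons and account for about a quarter of the variation. Permuting within dates protects against shared seasonal change, and similar dispersions support a difference in average composition. In that sense they do keep their own communities, while still changing over time and probably sharing many taxa. This does not establish that every pair differs, that the ants cause the differences, or that the same holds for the species generally.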